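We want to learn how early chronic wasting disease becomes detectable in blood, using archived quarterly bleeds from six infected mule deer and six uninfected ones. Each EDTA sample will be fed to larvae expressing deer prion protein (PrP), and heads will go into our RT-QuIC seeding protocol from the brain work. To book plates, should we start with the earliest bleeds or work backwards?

Best answer: Either schedule relies on a detector borrowed from another tissue. An onset date is only the moment when your detector first responds, and one that misses the new material makes onset seem late or absent.

That is your risk. Flies fed infected blood show no detectable seeding, possibly because the dose is too low or propagation differs, so even terminal bleeds would look clean.

Book climbing sessions instead. Unlike brain, which also gives seeding, blood reveals itself by earlier climbing failure and death. Begin with late bleeds to fix your follow-up period, then work backwards, expecting weaker effects from early ones. Run each alongside a matched uninfected bleed, in PrP and same-driver non-PrP flies, with three vials of 15 females apiece. Track survival, and take the earliest significant, PrP-dependent steepening of climbing decline as provisional first detection.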